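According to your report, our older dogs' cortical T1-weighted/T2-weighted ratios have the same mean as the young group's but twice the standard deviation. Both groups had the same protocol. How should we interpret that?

My best bet is that the older dogs really do differ more from one another, but I would check measurement quality before calling it an ageing effect. Dogs age unevenly, and myelin loss or increased tissue water tends to lower the ratio while iron accumulation can raise it, so the spread can widen without the mean moving.

Plot the individual values first. One or two extreme dogs call for a look at their scans and histories, while two clusters suggest a subgroup, such as breed or scan date. Sample size matters too: with ten dogs per group, a doubled standard deviation is only borderline evidence. A Brown-Forsythe test is a sensible check.

The same protocol also does not guarantee the same precision. Older dogs have thinner cortex and wider sulci, so contamination by CSF can lower the ratio and contamination by white matter can raise it. Inspect the registration and masks, then repeat the measurement using only voxels well within the cortex. If the extra spread disappears, partial volume was the likely cause.

If it persists, and repeat scans or the two hemispheres agree within each dog, report greater variability in older dogs with no detected mean difference, giving confidence intervals for both. Relate the values to exact age and any cognitive scores, but avoid attributing them specifically to myelin without independent evidence.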